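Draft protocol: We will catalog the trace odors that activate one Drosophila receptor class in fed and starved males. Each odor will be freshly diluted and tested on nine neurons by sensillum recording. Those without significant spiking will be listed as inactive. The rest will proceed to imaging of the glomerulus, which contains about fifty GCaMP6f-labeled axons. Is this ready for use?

Comments: The screening stage samples far fewer cells than the stage it guards. Since averaging more independent contributors exposes smaller effects, such a gate can reject what the next stage would detect.

Here, nine neurons decide what fifty per fly get to report, so weak activators may be mislabeled inactive. Terminal imaging can succeed after an electrode null, probably through pooling, though evidence across odors is lacking. Revise as follows.

1. Record each null as an upper bound on firing.
2. Image those odors too, especially where a slightly stronger dose drives spikes.
3. Measure the labeled terminals as one region, averaging repeats within each fly.
4. Accept signals that exceed solvent and grow with concentration.
5. Obtain spike dose-response curves in both groups before claiming that starvation changes receptor sensitivity, because terminal calcium can shift independently.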